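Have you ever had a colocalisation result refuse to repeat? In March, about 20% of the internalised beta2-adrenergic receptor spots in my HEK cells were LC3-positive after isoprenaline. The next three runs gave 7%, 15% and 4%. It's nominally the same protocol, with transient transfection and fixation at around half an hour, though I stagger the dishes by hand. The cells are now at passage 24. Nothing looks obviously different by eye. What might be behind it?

I don't have bench experience of my own, but this kind of scatter is common, and my best bet is variable receptor expression from transient transfection. High expressers can saturate trafficking and accumulate receptor in LC3-positive compartments, and the cells you pick will differ between runs. March may simply be the top of a range centred near 11%.

The quickest check is to reanalyse all four runs blind, with one thresholding rule, plotting overlap per cell against receptor intensity and LC3 spot number. Estimate chance overlap by shifting one channel by a micron or two within the cytoplasm. If overlap follows receptor intensity, use less DNA and score only modest expressers, or make a stable pool. If the runs converge on reanalysis, scoring was the problem.

If it follows LC3 spot number, suspect basal autophagy, which changes with confluence and feeding. Seed a fixed number, aim for 60 to 70% confluence, and give fresh medium two hours beforehand. Any LC3 construct is best expressed stably, since transiently expressed GFP-LC3 can aggregate.

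Next comes the stimulus. This receptor recycles quickly, so a few minutes' difference or a cooling dish could matter. Stagger additions and fixations by the same timed interval, keeping everything at 37°C. Isoprenaline also oxidises readily, so make it fresh and use 10 µM with 100 µM ascorbate. Fewer internalised spots in the poor runs would point here. Passage 24 is a less likely culprit, though a mycoplasma test is worthwhile.

For the next run, fix duplicate coverslips at 15, 30 and 60 minutes, include an ascorbate-only control, and score at least 30 cells per condition. Do that on three separate days, treating each day as one replicate. If it still wanders, compare an early vial and pretreat for two hours with E-64d and pepstatin A at 10 µg/ml each to preserve degradable signal. If overlap never exceeds chance, I wouldn't build on the March result.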